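What does a computer actually know when it counts something? Take pollen. It is told that a stained spot is a viable grain. But certain varieties have little stained blobs beside their grains, probably expelled cytoplasm, and so their viability comes out too high on slide after slide.

Or take bacteria under attack by viruses. The computer is told that dark objects are biofilm. Yet mutants unable to make the biofilm's glue can still form dark clumps, and their defect is hidden. In both cases we wanted to know what a thing was, and asked only how it looked.

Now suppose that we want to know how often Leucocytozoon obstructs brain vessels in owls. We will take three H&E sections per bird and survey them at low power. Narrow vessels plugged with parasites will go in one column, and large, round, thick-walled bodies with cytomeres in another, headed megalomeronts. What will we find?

We are sorting by looks again, and a category defined that way collects whatever resembles it. Our megalomeront column is the viable count, or the biofilm score. Its intruder is a vessel so stuffed with ordinary meronts that it appears to be one encapsulated parasite, some 300 µm wide. Every such mistake removes a blocked vessel from the other column. So expect any error to understate obstruction, by an amount that nobody yet knows.

Size limits help with pollen and biofilm, but our two objects overlap in size. You have to find out whether that capsule is a vessel wall. Stain the neighbouring section for smooth muscle actin. Then look for cells lining the wall, red cells inside it, and branches leading away. Demand agreement, because capsules can contain actin and ruptured megalomeronts can admit blood. When label and anatomy both indicate a vessel, call it an intravascular meront cluster, and record whether it blocks the lumen.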